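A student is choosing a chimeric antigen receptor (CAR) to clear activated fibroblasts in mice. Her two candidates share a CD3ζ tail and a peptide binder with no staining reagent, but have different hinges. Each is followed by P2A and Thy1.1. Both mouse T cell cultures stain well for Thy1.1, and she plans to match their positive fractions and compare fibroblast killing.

Blot both cultures for CD3ζ before matching them.

**Why is Thy1.1 insufficient?** It is a separate protein and can be plentiful while one CAR is nearly absent, making failed expression resemble an inferior hinge.

**What should she look for?** Using equal protein loads and an antibody recognizing the cytoplasmic region of mouse CD3ζ, she should find endogenous protein near 16 kDa and a heavier CAR band absent from untransduced cells.

**When is matching fair?** It is fair when CAR signal, divided by loading control and Thy1.1-positive fraction, is comparable. A missing band means fixing that construct first.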